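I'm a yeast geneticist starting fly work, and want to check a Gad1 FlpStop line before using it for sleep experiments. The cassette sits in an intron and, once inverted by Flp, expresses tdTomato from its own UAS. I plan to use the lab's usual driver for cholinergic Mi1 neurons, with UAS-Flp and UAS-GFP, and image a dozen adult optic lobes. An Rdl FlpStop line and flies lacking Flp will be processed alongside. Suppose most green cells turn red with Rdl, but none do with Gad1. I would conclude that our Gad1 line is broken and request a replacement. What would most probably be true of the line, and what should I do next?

The natural reading is that the Gad1 cassette is defective. The Rdl result would show that the driver, Flp and imaging all work, and a dozen optic lobes contain thousands of Mi1 cells, so poor sampling cannot explain a zero. Because tdTomato has its own UAS, it should not need the Gad1 promoter to be active.

But could an intact cassette stay dark? It still sits in the chromatin of its host gene. Mi1 is cholinergic, and Gad1 encodes the enzyme that makes GABA, an identity gene these cells should keep firmly off. Repressive chromatin there could keep Flp from reaching the FRT sites, or prevent Gal4 from activating the reporter after inversion. It would resemble URA3 placed at a silent mating locus, where a perfectly good promoter loses to its surroundings. Rdl encodes a GABA receptor subunit expressed widely in neurons, including cholinergic ones, so that control tests an accessible locus. The flies lacking Flp only test for leak.

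A mislabelled stock or damaged FRT site remains possible, but either requires an accident, whereas Gad1 being off in Mi1 is expected. The proposed test cannot separate these explanations, and a replacement with the same insertion would probably be just as dark.

I think the line is most probably intact and the negative result reflects silencing of the locus in Mi1, although I am only moderately confident of the mechanism. Before requesting another stock, I would repeat the cross with a driver for known GABAergic neurons, ideally those intended for the sleep experiments, choosing one that is not itself inserted in Gad1. Red cells there would show that inversion and the reporter work where they matter. If those cells also stay dark, I would check the cassette and its orientation by PCR and sequencing, and replace the line if that reveals a fault.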